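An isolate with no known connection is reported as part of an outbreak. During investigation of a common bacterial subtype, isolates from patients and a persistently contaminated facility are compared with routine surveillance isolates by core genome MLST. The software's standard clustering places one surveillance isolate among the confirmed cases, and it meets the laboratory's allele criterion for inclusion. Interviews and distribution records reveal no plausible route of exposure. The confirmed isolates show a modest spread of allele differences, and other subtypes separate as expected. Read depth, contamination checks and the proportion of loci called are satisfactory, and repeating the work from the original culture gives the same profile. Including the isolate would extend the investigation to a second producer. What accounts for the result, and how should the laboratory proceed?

Most likely it is a close relative from outside the outbreak. A persistent strain diversifies, so an outsider can be fewer alleles from members than some are from each other. Cutoffs, UPGMA and probably single linkage can then include it. Alternatively, the producers share a supplier.

1. Check its distance to every confirmed isolate. Closeness to only one or two peripheral members suggests chaining. Check those neighbours for missing loci, which shrink distances.
2. Build an outgroup-rooted neighbour-joining tree, which allows unequal evolutionary rates and may separate it. Use assembly-based or combined allele calls, since assembly-free calls alone can misplace it.
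3. Confirm with whole genome MLST or a SNP phylogeny using a close reference, recombination masking and plenty of facility and background isolates. Look for variants separating it from every confirmed isolate. Equally close unrelated isolates indicate a widespread clone.
4. If it falls outside a supported outbreak clade, exclude it despite the allele criterion. If within, reinterview, trace shared suppliers and exclude a sample swap using the original specimen.

Meanwhile, report the link as unconfirmed. It does not yet justify implicating the second producer.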